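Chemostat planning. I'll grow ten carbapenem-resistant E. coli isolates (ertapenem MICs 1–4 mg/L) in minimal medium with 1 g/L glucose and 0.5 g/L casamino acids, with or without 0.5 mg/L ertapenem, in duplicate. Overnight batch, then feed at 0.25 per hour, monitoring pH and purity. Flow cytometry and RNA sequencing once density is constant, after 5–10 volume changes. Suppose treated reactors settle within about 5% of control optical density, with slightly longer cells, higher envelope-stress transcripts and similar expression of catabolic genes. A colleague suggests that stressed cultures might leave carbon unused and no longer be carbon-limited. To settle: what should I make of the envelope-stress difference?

Let's start with what the sequencing measures, which is each transcript's share of the RNA. Envelope-stress transcripts could rise because ertapenem disturbs wall synthesis, or because growth rate or nutrient status has changed. At steady state, both arms grow at 0.25 per hour, which leaves our colleague's point about carbon.

That could happen if the drug pushed the maximum growth rate down near the dilution rate. Substrate would accumulate, and we would expect density to fall or drift towards washout. Instead, it settles within about 5% of control, suggesting that nearly the same amount of carbon is being used. Optical density alone isn't decisive, because longer cells scatter a little differently, and 5% of the feed glucose is 50 mg/L, enough to ease limitation. But we have a more sensitive witness in the catabolic genes. Carbon-limited E. coli strongly expresses cAMP-dependent scavenging systems such as mgl and lamB, and these fall when glucose becomes plentiful. A nutrient shift large enough to drive the stress response should show there clearly, and it doesn't.

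Now suppose the drug had no envelope effect at all, perhaps because the isolates destroyed it. We would expect matching cell shapes and matching stress transcripts. What we see is slight elongation, an independent sign that fits partial inhibition of the penicillin-binding proteins involved in division. Nor would that small size change by itself selectively enrich envelope-stress transcripts.

So we should read the difference as a real response to sublethal ertapenem, most likely through disturbed peptidoglycan synthesis, in cultures that remain carbon-limited at the same growth rate. A residual glucose measurement on rapidly filtered medium would document that, but the interpretation needn't wait for it. The data show that the cells sense and respond to the drug, although they don't establish that this response causes their resistance.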